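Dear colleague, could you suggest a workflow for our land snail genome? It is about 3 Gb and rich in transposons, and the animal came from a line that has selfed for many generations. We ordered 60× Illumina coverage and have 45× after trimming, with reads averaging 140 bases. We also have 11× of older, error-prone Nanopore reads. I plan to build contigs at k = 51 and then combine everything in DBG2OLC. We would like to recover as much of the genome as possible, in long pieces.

The most important change is to filter the contigs before combining anything. DBG2OLC overlaps long reads through the contigs they share. Very deep contigs tend to be collapsed repeats that create false links, shallow ones are often errors, and tiny ones offer few useful k-mers. Including them all can cost you both length and contiguity.

1. Build unscaffolded contigs with SparseAssembler, and tabulate their lengths and depths.

2. Plot depth against length. The long contigs mark the single-copy band. Expect a k-mer depth near 45 × (140 − 51 + 1)/140, or 29, well below the 60× you ordered.

3. Retain contigs over about 300 bp within that band. If it centers on 29, begin with depths of 15 to 44 and adjust by eye. Try a lower floor if heterozygosity remains, since half-depth contigs could then be real.

4. Do not be alarmed if most contigs and something like two fifths of their bases disappear. The long reads can bring that sequence back.

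5. Run DBG2OLC on the retained contigs and reads of at least 1 kb, starting with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on despite your low coverage.

6. Run the unfiltered set with the same settings. Support for filtering is narrow and does not establish better structural accuracy, so you need this control.

7. Vary cutoffs and parameters, judging N50 and total length together. Use `LD 0` to recompute the compressed reads whenever the contigs change.

8. Call the consensus with the contig set used for that assembly, then polish with the Illumina reads.

9. Check BUSCO recovery and map the short reads back, looking for high proper pairing and single peaks in depth and insert size. Misjoins and duplication can flatter the length statistics.

Repeats will remain incomplete, so the total may still fall well short of 3 Gb.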